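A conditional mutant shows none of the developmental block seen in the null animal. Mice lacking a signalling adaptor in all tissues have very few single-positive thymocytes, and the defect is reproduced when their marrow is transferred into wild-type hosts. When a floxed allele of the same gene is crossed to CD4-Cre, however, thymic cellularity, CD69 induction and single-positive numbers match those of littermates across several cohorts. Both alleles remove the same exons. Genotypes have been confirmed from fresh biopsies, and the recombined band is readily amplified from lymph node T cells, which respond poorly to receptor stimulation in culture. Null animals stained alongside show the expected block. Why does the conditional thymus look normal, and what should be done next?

The likeliest explanation is that adaptor protein made before deletion lasts long enough to carry the cells through positive selection. CD4-Cre becomes active around the late double-negative to double-positive transition, and double-positive cells soon stop dividing and live only a few days, so a stable protein is barely diluted before it is needed. It has decayed by the time cells reach the lymph nodes, which fits their poor response. The null never has that reserve.

The second possibility is incomplete or late deletion, with undeleted cells preferentially filling the single-positive compartment. A recombined band shows only that some cells have deleted, although the peripheral defect and normal CD69 induction argue against extensive escape. Less likely, the adaptor is needed before CD4-Cre acts, or in another blood-derived lineage, since the marrow transfer localises the defect only to haematopoietic cells.

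To distinguish these, sort preselection double-positive (CD69-negative, TCR-low), CD69-positive double-positive, mature single-positive and naive peripheral T cells. Measure the remaining floxed allele by quantitative PCR and the protein by immunoblot or intracellular staining, using null thymocytes as the negative control. A deleted gene with lingering protein in double-positive cells supports carryover, whereas enrichment of the intact allele in single-positive cells indicates escape. Include a dilution series of wild-type lysate, because a small fraction of the normal amount may be enough for selection.

For either result, delete earlier. I would use hCD2-iCre, which acts in early lymphoid cells and lets the proliferation after beta selection dilute the protein. Vav-iCre is a good alternative if deletion throughout the blood system is acceptable. Proximal Lck-Cre is more T cell restricted, but can delete unevenly and needs Cre-only controls. Breeding the floxed allele over the null also helps, by lowering the starting protein and leaving one allele to recombine.

If protein is already absent before selection, make mixed null and wild-type marrow chimeras to test whether the block is cell intrinsic. Keep the CD4-Cre line regardless, as it allows peripheral function to be studied after apparently normal development.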